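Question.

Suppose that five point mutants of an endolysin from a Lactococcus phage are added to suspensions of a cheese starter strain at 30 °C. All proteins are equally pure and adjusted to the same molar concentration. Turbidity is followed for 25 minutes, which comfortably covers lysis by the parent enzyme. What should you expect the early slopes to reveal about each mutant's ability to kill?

Model answer. The obvious worry is that some wells receive less enzyme, but purity and concentration are matched.

More troubling is that the observation period was chosen for one subject and applied to others of unknown speed. A response that has yet to arrive cannot be told from one that never will. Chemically stimulated white cells in horse blood, for instance, reach their peak oxidative burst after nearly an hour, for unknown reasons, so a half-hour recording borrowed from other mammals makes them look feeble.

If any mutant here starts late, its slope will understate its killing ability, and it may be called inactive. That is only a suspicion for this enzyme, since some endolysins' mutants remain fast.

It is worth checking because endolysin lysis can be sigmoidal: impaired mutants of a pneumococcal enzyme can wait over an hour, then lyse rapidly and kill about as well as wild type. Record for at least three hours beside enzyme-free cells, continuing if curves are unfinished, and report lag and maximal rate as separate quantities. Count viable cells against time-matched controls at one and three hours. A delayed mutant should gain on the parent between those counts, whereas an inactive one should stay with the controls.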